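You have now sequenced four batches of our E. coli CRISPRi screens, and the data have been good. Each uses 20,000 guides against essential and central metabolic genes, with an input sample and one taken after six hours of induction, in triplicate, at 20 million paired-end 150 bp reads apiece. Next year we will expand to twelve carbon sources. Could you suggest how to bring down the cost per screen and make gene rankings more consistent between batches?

I would sequence less, share the inputs and harvest by doublings rather than hours.

1. Drop to about 5 million reads per sample, or 250 per guide. Subsample your existing data first to confirm that the rankings hold.
2. Switch to single-end 50 to 75 bp reads, provided they span the spacer. Use staggered primers or PhiX for base diversity, and compare quotes, since a shared paired-end lane can be cheaper.
3. Split each of three starter cultures across all twelve carbon sources. This needs 39 samples instead of 72, and about 195 million reads instead of 1.44 billion. If you pre-adapt cells to each source, keep separate inputs.
4. Harvest after the same number of doublings, matching your current screens and diluting to maintain exponential growth. Six hours on acetate gives far less selection than on glucose.
5. Start from single-use aliquots of one library stock, and keep at least 1,000 cells per guide at every transfer.
6. Include a glucose reference in every batch, normalise to non-targeting guides and rank genes by median guide fitness per doubling.

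Keep the triplicates, which are worth more than extra depth. Before scaling up, check knockdown on each source, particularly if dCas9 is arabinose-induced, because catabolite repression can masquerade as a carbon-specific phenotype.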